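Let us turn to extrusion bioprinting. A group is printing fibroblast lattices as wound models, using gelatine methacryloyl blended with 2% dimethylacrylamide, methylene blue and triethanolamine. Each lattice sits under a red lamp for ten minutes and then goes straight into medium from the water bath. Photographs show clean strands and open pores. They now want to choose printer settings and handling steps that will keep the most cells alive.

You might concentrate on nozzle shear, but think about what is inside a finished strand. Most of its dimethylacrylamide may still be free. Warmth makes that monomer far more harmful, probably by speeding uptake, so even a quick transfer to warm medium leaves cells at risk.

Print and cure at about 4 °C, and stay there for washing. Use one or two ten-minute washes, with roughly 3 mL of cold medium per 50 µL of gel, allowing longer for thick constructs. Change the medium once more. Only now may the lattice enter the incubator.

Cold ink is harder to extrude. Dropping the gelatine methacryloyl from 4% to 3% lowers the pressure but slows curing, so make sure a cell-free lattice lasts an hour at 37 °C. Give every cartridge the same cooling time and measure stiffness, since some of these gels cure stiffer after chilling.

Support for this protection comes from a single fibroblast line and chemistry. Check that your cells tolerate cold, and stain beside room-temperature prints immediately, the next day and after a week.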